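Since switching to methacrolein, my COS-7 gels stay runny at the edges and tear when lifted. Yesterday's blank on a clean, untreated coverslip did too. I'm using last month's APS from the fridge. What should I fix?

Replace the APS first, since a month-old solution may have lost much of its activity. The failed blank rules out your cells, and runny edges suggest that weak initiation is losing to oxygen.

1. Make 10% APS from dry powder on the day, and add it last, just before casting. About 0.2% each of APS and TEMED is a usual starting point. Replace the TEMED too if it is old or yellow.
2. Keep air out. Fill the chamber completely, cover it without bubbles and polymerise in a sealed, humid box at 37°C, overnight for a Magnify-type recipe. If the edges stay wet, degas the monomer or flush the box with nitrogen.
3. Check the methacrolein, which is typically about 0.1% for cultured cells. It contains a stabiliser, and an excess can hinder polymerisation. Pipette it in the hood.

Before using more cells, cast two blanks with fresh APS, one with methacrolein and one without. If both set, it was the APS. If only the methacrolein blank fails, use less or try a fresh bottle. If both fail, look at the leftover mix in a full, capped tube: a firm plug points to air in your chamber, while a soft one calls for new TEMED and monomer.

A thin soft rim is normal, so cast a little wide and trim it before lifting.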